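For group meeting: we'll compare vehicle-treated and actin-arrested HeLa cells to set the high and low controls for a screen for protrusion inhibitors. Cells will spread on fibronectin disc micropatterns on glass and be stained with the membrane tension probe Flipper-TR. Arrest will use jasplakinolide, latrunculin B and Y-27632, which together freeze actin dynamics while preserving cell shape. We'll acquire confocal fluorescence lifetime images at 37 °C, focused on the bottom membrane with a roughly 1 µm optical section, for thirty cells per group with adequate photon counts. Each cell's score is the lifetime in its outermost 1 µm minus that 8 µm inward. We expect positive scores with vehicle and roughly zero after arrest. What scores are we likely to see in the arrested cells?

The expectation of zero rests on two steps: arrest must remove the tension gradient, and equal tension must give equal lifetimes in the two regions. Photon counts are adequate, temperature is controlled, and subtracting within each cell removes any uniform effect of the drugs on lifetime. What remains is anything that differs between the rim and the interior.

Arrest should remove the push of polymerising actin at the edge, so that contribution ought to fall. However, the cells keep their shape and attachments, and an anchored membrane need not equilibrate as a free bilayer does. Flipper-TR also reports lipid packing, which tracks tension cleanly only when the same membrane is compared at constant composition. It therefore matters whether both regions sample the same membrane.

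At 8 µm inward, a spread HeLa cell is probably thick enough for a 1 µm section to exclude most of the upper surface, so the signal comes mainly from the adherent bottom membrane. In the outermost micrometre, the cell is typically only a few hundred nanometres thick. The section there contains the bottom membrane, the top membrane and the fold between them, and the top could supply about half the photons. The score thus partly compares upper with lower membrane, and a treatment that preserves shape preserves this mixture.

That would be harmless if the two surfaces had equal lifetimes, but nothing in the plan ensures it. One is free, while the other is attached to fibronectin through adhesive structures that can alter both tension and packing. I would expect the free surface to read longer, although that direction is less certain than the mixing itself. For illustration, a 0.3 ns difference would give a score near 0.15 ns with no radial gradient in either membrane. Any internalised probe, which generally has a shorter lifetime, would lower the interior value and push the score the same way. Thirty cells would only make such an offset more precise.

I therefore expect the arrested cells to retain positive scores, possibly smaller than vehicle but not centred on zero. Before adopting them as the low control, take lifetime z-stacks in a few cells from each group to see whether the top-to-bottom difference accounts for the bright-lifetime rim.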